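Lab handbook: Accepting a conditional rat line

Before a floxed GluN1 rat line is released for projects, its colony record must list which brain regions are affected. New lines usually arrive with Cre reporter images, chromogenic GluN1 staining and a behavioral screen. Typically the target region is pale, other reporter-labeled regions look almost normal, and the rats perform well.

1. Flag every reporter-labeled region. Nonlinear staining and normal behavior can conceal receptor loss in roughly half the neurons. That figure rests on limited mouse evidence, so measure your own.
2. Record individual neurons from several mutants and floxed controls, because deletion happens cell by cell. Use magnesium-free solution with glycine and GABA blockers to expose NMDA currents.
3. Block AMPA receptors with 20 µM NBQX. Slow events abolished by 50 µM D-AP5 mark positive cells, while previously active cells that fall silent are negative.
4. Enter the negative fraction, because averages conceal mosaicism.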